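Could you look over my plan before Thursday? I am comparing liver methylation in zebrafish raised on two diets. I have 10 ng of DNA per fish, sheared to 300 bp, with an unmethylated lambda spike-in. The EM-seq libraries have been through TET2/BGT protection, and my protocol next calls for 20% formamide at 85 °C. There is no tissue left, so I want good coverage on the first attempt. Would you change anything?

I would keep your protocol. Denaturation deserves a second look when scarce DNA must amplify as fragments of about 5–10 kb. One break anywhere between the adapters loses such a strand, and heat probably causes enough breaks to reduce yield. For those libraries, about 67% formamide at 80 °C helps.

Your fragments are 300 bp, so each presents a far smaller target for breakage. Low input alone is no reason to switch, and no benefit has been shown for short-read libraries.

1. Clean up the protected DNA and elute it in 16 µL.
2. Add 4 µL formamide, heat at 85 °C for 10 minutes, and cool promptly on ice.
3. Deaminate, purify and amplify as your kit directs for 10 ng.
4. Include fish from both diets in every batch, so that handling differences cannot pass for a diet effect.

Once the reads arrive, confirm that the lambda cytosines are almost completely converted, since leftovers would be read as methylation. Then remove duplicates, check CpG coverage, and compare the diets with each fish as one replicate.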